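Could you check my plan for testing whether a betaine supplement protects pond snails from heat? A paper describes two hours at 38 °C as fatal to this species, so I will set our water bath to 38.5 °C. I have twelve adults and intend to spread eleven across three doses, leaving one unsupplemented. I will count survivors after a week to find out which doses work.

Most people would start as you have, spending nearly every snail on treatment because the control's fate seems known. But "fatal" may describe a single animal, and an extra half degree guarantees nothing. If half your snails can survive unaided, a useless supplement will leave five or six alive, while your lone control still dies half the time.

Look up how many untreated snails, n, faced comparable heat. If all died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is 95% for one snail and 63% for three. If no count is given, consider the claim unverified.

Until you have verified it in your bath, expect some controls to live. Choose one dose, randomly assign six snails to it and six to no supplement, and heat them together. Compare the groups with Fisher's exact test and report the counts. Six each is a minimum that reveals only a very large benefit, so a negative result leaves the question open.

Also choose a tissue injury measure beforehand and apply it to both groups, since a crawling snail may still be damaged.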